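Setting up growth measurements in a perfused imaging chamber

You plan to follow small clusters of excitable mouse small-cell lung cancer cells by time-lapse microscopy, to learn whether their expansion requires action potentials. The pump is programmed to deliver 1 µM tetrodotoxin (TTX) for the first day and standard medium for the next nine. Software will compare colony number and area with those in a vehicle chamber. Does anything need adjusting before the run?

The fault is in the pump program. Switching to standard medium washes out TTX just as a manual rinse would, leaving nine of the ten days unblocked. In these cells, one day of block followed by removal can increase colony formation, although sustained block suppresses it. Normal or greater growth in this chamber would therefore not show that firing is dispensable.

To correct it, put 1 µM TTX in every reservoir that feeds the treated chamber, including any used for flushing. Start the day after seeding and continue for 10 days. Give the vehicle chamber the same flow, and include a non-excitable line, which should not respond. Avoid stopping at three days, when suppression may not yet show.

If continuous delivery changes nothing, confirm that the cells fire and that medium collected from the outlet blocks their firing.

Keep the original program only as an extra condition for studying withdrawal. Use the continuously dosed chamber to decide whether expansion requires action potentials.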